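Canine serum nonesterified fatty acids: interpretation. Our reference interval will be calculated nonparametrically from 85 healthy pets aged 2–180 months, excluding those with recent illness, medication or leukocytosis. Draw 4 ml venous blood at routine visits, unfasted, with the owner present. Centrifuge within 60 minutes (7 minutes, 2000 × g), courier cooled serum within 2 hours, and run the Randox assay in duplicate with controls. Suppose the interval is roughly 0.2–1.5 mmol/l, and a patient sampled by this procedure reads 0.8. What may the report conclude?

The dogs are unfasted, and feeding suppresses fatty acid release, so varying meal times will probably broaden the interval and lower it relative to fasting values. That would matter if the patient were sampled under different conditions. Here, patient and reference dogs share one procedure, so meal variation is properly part of the comparison. A value of 0.8 also lies far enough from both limits that their imprecision with 85 dogs will not change its classification.

The report may state: "Nonesterified fatty acids 0.8 mmol/l, within the reference interval (0.2–1.5 mmol/l) for healthy, unfasted dogs sampled at routine visits. This result alone requires no follow-up."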